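Atomic force microscopy is used to map the parts of purified proteins. On septin filaments, evenly spaced bumps look like protein domains, yet are probably bacterial lipid carried through purification. Chemical analysis is needed to decide, because the surface of a lump says little about its contents.

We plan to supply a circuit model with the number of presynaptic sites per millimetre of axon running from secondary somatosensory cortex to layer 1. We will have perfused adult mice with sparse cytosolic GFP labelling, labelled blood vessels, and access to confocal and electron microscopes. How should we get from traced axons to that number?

The tempting shortcut is to count bulges, but a bulge can form around many kinds of cargo. As lipid can pass for a domain, a mitochondrion or hollow thickening can pass for a bouton, giving the model connections that don't exist. In fixed corticocortical axons, roughly a third of varicosities may be non-synaptic, although the evidence is thin and other laboratories' results differ.

Unlike the septin problem, this one also requires looking between the bumps, where synapses can go unseen. Assume neither a standard correction nor that the errors cancel, and check both in our tissue:

1. Image axons and vessels confocally, recording varicosity count N and axon length L.
2. Acquire volume electron microscopy of the same tissue, at least 40–50 µm per side, and register it using vessel branch points.
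3. Identify each axon by its path, confirming with independently marked varicosity positions.
4. Score swellings and shafts to obtain p, the fraction of varicosities with synapses, and s, the fraction of presynaptic sites seen optically.
5. Give the modellers p × N / (s × L), with uncertainty from both fractions and from resampling animals.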